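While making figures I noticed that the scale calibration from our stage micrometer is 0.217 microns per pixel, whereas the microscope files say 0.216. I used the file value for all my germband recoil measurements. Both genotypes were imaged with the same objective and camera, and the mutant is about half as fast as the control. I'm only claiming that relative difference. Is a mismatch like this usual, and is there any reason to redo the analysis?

Yes, that mismatch is usual, and there is no reason to redo the analysis. The difference is about 0.5%, which is within the normal uncertainty of reading a stage micrometer. The file value is generally calculated from the camera pixel size and nominal magnification, and real optics differ slightly from that.

Because both genotypes share the same calibration, it cancels out of their ratio. Using 0.217 would multiply every speed by about 1.005, leaving the relative difference and your p values unchanged.

Keep 0.216 for both the measurements and the scale bars, state it in your methods, and carry on with the figures.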